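A microplate screen is meant to pick out the few bacteria that make antibiotics. You add luminous test cells and look for wells that go dark. But add them in agar, and a bright ring can survive at the edge, probably because the antibiotic diffuses badly. You throw away a real producer.

Now think of a chemist breaking cellulose into sugars with acid. A coarse powder may dissolve only partly, probably because acid is slow to soak in. Glucose reads low, and converting to percentages hides the loss. Both people have a tidy number that apparently reflects how far a chemical got.

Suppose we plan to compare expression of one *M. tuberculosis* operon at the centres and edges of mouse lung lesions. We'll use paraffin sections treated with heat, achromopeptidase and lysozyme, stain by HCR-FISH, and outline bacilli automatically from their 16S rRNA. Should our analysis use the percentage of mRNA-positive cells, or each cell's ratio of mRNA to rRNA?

Notice that either number depends on how far our probe gets. In place of agar or packed cellulose, we have a capsule and mycolic acids, mostly untouched by that pretreatment. They probably let in enough probe to show plentiful rRNA, but too little for much of the mRNA. The percentage would fall, and dividing a false zero by rRNA still gives zero. We could miss a real regional difference.

So settle access before choosing a statistic. Work inward, with RNase inhibitor: amylase and pullulanase for the capsule, then SDS, proteases and a short acid step. Give the two mycolate esterases, TDM hydrolase and lysin B, two hours at 37°C. Then use lysozyme for an hour, and only then heat. Labs have had uneven results, so compare the two pretreatments on a known expressed mRNA, in both regions. Use the more sensitive one, and report the percentage of positive cells per region in each mouse.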